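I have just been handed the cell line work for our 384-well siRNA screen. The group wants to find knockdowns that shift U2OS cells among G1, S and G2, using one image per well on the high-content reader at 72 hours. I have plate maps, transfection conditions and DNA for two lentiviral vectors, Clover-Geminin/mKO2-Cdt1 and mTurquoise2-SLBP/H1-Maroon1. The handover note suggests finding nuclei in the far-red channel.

Even a snapshot depends on normal cycling, and permanent H1-Maroon1 expression may make U2OS sluggish. I will drop it before packaging by EcoRI digestion and religation, checking the map first and the junction afterward. The remaining colors distinguish my three stages, and merging them gives me nuclear masks.

I must also resist sorting the brightest Cdt1/SLBP double positives as G1, since I would often be collecting dormant or senescent cells. I want modest Cdt1, moderate SLBP and low Geminin.

The case against the histone is slim, so I will measure growth myself, with parental wells alongside.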